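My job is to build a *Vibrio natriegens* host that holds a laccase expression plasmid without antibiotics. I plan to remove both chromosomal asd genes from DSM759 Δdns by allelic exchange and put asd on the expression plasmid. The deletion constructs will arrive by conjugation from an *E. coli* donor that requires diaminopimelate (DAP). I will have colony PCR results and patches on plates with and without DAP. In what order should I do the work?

My *E. coli* habit is to delete both genes on DAP and add the plasmid afterwards. In this background, though, removing the last Asd yields no mutants on 0.25 g/L DAP. The evidence is thin and the cause unknown, but it concerns my very strain, so I can't schedule around a plasmid-free double mutant. The first deletion won't warn me, since either single mutant grows unsupplemented.

1. I'll delete one asd gene and confirm it.
2. I'll build the complementing asd plasmid without the homology arms, so that the deletion construct is directed to the chromosome. If I switch to CRISPR, the guide target must be left out too.
3. I'll give the single mutant either that plasmid or the empty vector.
4. I'll attempt the second deletion in both strains side by side, feeding the empty-vector strain DAP, lysine, threonine and methionine. This is the step that matters most, because failure in a fed strain alone would look just like bad editing.
5. DAP also feeds my donor, whose colonies could pass for mutants. Both recipients will therefore carry a kanamycin-resistance helper plasmid, and I'll select with 250 µg/mL kanamycin.
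6. I'll identify deletions by diagnostic PCR specific to the chromosomal locus, then patch confirmed mutants with and without DAP.

If the fed strain gives DAP-dependent mutants, I can use feeding. If only the complemented strain gives mutants, I'll carry those forward, without claiming to have shown that the cells can't import DAP. If neither does, I'll check the editing and the expression of the plasmid's asd.

Complementing first is standard for essential genes, although its success here isn't established. Since I want asd on a plasmid anyway, I'll clone it now and try that route, with the fed strain alongside.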